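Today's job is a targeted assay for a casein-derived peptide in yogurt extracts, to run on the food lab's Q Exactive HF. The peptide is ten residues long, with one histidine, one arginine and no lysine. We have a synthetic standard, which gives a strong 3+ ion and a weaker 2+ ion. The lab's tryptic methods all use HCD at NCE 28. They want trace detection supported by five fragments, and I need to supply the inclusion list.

Although this is a food peptide, what matters is where its protons can sit. Arg, Lys and His total two, and I don't count the amino terminus. The 2+ ion should be comfortable near 28. The 3+ ion has an extra proton that probably eases backbone cleavage, so its optimum could be ten or so units lower. My starting guess is the mid-teens.

I won't raise that guess to get five fragments. Gentle collisions can already yield several abundant, specific ions, which the tryptic setting may break down further.

These numbers come from an Exploris 480, so I must measure them here. I will infuse the standard and cover NCE 4 to 42 in increments of 2 for both charges, randomizing five scans per value. In each averaged spectrum I will rank fragments of three or more residues, omitting precursor-derived ions. The energy giving the highest absolute signal at rank five wins, provided signal drops on both sides. Then I will confirm the dominant charge by LC-MS and save reference spectra.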